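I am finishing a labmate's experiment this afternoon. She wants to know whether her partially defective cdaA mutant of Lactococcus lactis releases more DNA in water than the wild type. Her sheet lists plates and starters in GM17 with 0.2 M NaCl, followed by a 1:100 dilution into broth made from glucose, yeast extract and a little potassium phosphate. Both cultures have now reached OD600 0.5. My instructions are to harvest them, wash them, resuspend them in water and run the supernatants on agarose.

Simply harvesting the cultures on hand can miss a defect when they have grown in GM17, heart infusion or added salt, because the protection outlasts washing. Here, though, salted GM17 was used only for plates and starters. The final growth was in unsalted glucose-yeast extract with little carryover, which lets fragility show, so I have no reason to regrow anything. I will pellet 1.5 mL of each, wash as instructed, add 100 µL of water and spin within a minute. Then I will load 20 µL per lane and compare the bands directly.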